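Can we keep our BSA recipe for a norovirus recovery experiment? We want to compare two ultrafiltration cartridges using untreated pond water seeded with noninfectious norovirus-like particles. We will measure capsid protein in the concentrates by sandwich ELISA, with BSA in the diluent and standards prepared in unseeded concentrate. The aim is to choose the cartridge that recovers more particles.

**Best answer:** Relying on BSA alone is customary, and its drawback arises in one-step RT-qPCR, where it can forgo a larger gain. T4 gene 32 protein improves norovirus Ct by several cycles in at least one column-purified water concentrate. Since labs don't all find this, RT-qPCR users should compare spiked extract with and without 25 ng/µL before adopting it. Your readout is antibody binding to capsid protein, however. No nucleic acid is copied, and your BSA is there to reduce nonspecific binding. Keep your diluent and matched standards, and compare the cartridges as planned.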